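An immunologist would naturally assume that the DNA strand supplied as an inactive control for a receptor blocker does nothing. I read that it can stimulate immune cells and, at higher doses, damp their response. The second effect interests me, because a blocker judged against a partial blocker looks feeble.

I found something similar on worm embryos. Fluorescent dextran is meant to show how a passive molecule spreads, but it collects around the division spindle, and nobody knows why. Proteins that really concentrate there seem not to when divided by it. Both yardsticks do some of what they're meant to measure.

Now for my own job.

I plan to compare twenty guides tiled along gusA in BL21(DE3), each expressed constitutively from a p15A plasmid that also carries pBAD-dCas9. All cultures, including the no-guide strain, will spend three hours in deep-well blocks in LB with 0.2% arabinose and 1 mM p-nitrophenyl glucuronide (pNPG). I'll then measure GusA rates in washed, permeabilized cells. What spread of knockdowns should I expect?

My yardstick is treated too, and whatever activity that treatment removes is unavailable for the guides to remove. The sugar-fed no-guide culture corresponds to the control strand or the dextran. The mechanism is different, probably catabolite repression, but 0.2% arabinose does leave GusA low even with pNPG present. So I should expect rates bunched near the floor, with my best guides underrated. Matching the sugar across wells won't recover the range.

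Those fields need a replacement reference, whereas I can simply omit an ingredient, because this construct is known to leak enough dCas9. No arabinose will be my standard condition. I'll pilot three likely strong guides, plus the no-guide strain with and without pNPG. I expect about 100-fold induction, and up to about 100-fold knockdown, even if dCas9 barely shows on a blot. If that holds, I'll run all twenty without added sugar.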